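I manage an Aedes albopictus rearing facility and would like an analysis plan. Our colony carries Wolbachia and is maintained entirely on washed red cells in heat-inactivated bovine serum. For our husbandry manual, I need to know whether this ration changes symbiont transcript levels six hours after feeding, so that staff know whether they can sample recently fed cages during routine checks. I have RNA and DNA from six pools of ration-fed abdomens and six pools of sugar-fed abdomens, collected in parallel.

Your two groups are sufficient. Heated serum causes trouble when it stands in for natural blood, because heating can change host expression and mask a Wolbachia response. Such a claim needs a matched unheated meal. Your question concerns the ration itself, and you tested exactly what your cages receive, so another group would not help with this decision.

First, decide how large a shift would disturb your routine checks. Then run RT-qPCR for Wolbachia groEL and a host reference such as RP49, confirming that the reference is stable across the groups. For each pool, subtract the reference Ct from the groEL Ct to obtain ΔCt, and calculate 2^−ΔCt. Compare the groups on the ΔCt scale, with pools as replicates, and convert the difference and its confidence interval to a fold change. If there is a shift, use DNA qPCR to see whether bacterial numbers changed too.

If the whole interval lies within your tolerance, staff can sample at six hours after feeding. Name the ration and the time point in the manual.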